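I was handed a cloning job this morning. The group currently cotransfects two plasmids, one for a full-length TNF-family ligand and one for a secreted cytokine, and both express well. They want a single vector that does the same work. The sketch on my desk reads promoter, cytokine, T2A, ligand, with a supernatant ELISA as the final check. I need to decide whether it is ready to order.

What catches my eye is a type II membrane protein sitting downstream of a secreted one. That arrangement can nearly erase surface display while the ELISA looks fine. I'll redraw it as ligand, T2A, cytokine, keeping the ligand's signal anchor and the cytokine's signal peptide. The ligand gains an extracellular tail, but I would rather risk some potency than lose the protein. The evidence rests on one pair, so I'll build both orders and compare them with our cotransfection, staining intact cells as well as assaying the medium.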